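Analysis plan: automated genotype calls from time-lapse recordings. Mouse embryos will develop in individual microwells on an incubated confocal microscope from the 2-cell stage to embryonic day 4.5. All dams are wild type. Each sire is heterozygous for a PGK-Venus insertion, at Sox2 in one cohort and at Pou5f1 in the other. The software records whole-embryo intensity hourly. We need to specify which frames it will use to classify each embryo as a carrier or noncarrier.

Assign each cohort its own scoring window, based on when the embryo begins transcribing the host gene strongly. We will provisionally use morula frames for Pou5f1 and frames near day 4.5 for Sox2. PGK reporters can emerge with their host genes, at around eight cells for Pou5f1 and only in the blastocyst for Sox2. A shared early window would therefore label Sox2 carriers as negative despite the common promoter. Maternal stores and trace transcription will not count as onset.

For calibration, we will record known noncarriers alongside each cohort and genotype individual embryos after filming. At every stage, we will calculate d as the number of carriers above background divided by all confirmed carriers. The expected positive fraction is 0.5 × d. The final window will begin when carriers separate cleanly from noncarriers, which may be later than their first signal. Earlier dark frames will be coded as undetermined.

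Calibration is necessary because the timing rule rests on qualitative evidence from two loci, and cassette design or fluorophore properties could also matter. Any cohort remaining well below half positive will be flagged for missed carriers.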